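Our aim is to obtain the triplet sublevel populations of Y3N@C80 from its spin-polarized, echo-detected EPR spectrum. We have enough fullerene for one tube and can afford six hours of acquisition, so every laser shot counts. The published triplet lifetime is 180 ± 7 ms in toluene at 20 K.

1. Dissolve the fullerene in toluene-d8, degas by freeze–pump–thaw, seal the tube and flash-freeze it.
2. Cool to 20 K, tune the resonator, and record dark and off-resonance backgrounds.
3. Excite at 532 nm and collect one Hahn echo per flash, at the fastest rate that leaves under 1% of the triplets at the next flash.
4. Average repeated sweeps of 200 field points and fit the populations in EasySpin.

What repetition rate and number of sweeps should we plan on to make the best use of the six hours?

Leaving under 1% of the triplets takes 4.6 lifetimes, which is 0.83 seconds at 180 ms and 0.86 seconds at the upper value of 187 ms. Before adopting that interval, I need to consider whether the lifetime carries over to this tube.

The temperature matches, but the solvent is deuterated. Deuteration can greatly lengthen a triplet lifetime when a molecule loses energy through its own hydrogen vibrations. Y3N@C80 has none, so in ordinary toluene the only such vibrations nearby belong to the solvent. Could they carry a noticeable share of the decay? A loss of 1 or 2 per second would be invisible for a microsecond triplet, but this one decays at only 5.6 per second altogether. The lower frequency vibrations of toluene-d8 should accept energy less readily, so there is a real risk that the triplet will outlive the published value.

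As an illustration, removing 1.5 per second would give nearly 250 ms. Flashes 0.86 seconds apart would then leave about 3% of the triplets, and averaging would not remove any bias they caused.

I would budget for about 0.8 Hz, which covers lifetimes up to 270 ms and gives about 85 sweeps of 250 seconds each. Since that allowance is a guess, I would first record echo intensity against delay in the actual tube at 20 K, with several seconds between flashes. The slow decay of the thermalized signal gives the lifetime, and 4.7 times that sets the final interval.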